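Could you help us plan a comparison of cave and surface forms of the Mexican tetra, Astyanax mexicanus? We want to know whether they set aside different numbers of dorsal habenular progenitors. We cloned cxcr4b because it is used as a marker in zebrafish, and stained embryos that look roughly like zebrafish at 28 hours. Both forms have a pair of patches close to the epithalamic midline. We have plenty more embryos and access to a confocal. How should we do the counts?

Find out which organ those patches belong to before counting them. In zebrafish at 28 hours, the equivalent pair consists largely of pineal projection neurons, while habenular expression is at most just starting on the left. If your fish are similar, equal counts could hide a large habenular difference, and unequal counts could reflect the pineal alone.

First, find the right age. Zebrafish at 28.5°C are scored for cxcr4b at about 36 hours and for brn3a at 48. Those times have only modest support, and I cannot promise that either they or the expression pattern carry over to Astyanax. Fix a series from your present stage onward in both forms. Choose a stage at which essentially every surface embryo has clear expression flanking the pineal, and match cave embryos by morphology.

Second, separate the structures in every specimen. Pair fluorescent cxcr4b detection with HuC/D antibody and a nuclear label, and section optically from above. Mark the limits of the pineal, then count positive cells in each habenula, keeping the sides apart. HuC/D shows neurons in either organ, so let anatomy decide. These first two steps matter most.

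Third, verify at a later stage that the same territory contains brn3a-positive neurons, omitting the tectum.

Fourth, if one form has less signal, count nuclei to tell a smaller field from fainter expression. Inspect the counterparts of pax6a, neurog1 and neurod4 within that field, where surrounding expression cannot mask a deficit.

Fifth, check staining in other tissues. The usual references are retinal cxcr4b, tectal brn3a and pineal HuC/D. Validate each in both forms, especially as the cavefish eye degenerates and its tectum is reduced.

A shortfall in both habenular markers would point to an early difference in progenitors, and a shortfall in brn3a alone to a later one. You would need further stages and cell death assays to distinguish specification from timing or survival. The ventral habenula has a separate origin and falls outside these counts.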